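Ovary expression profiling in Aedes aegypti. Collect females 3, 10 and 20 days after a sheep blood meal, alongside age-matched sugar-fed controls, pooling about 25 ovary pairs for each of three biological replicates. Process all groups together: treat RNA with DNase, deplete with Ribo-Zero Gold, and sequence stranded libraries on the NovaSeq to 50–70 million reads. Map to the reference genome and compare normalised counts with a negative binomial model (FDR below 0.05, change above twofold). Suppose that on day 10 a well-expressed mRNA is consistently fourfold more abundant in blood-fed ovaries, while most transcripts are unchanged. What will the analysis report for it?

Let's start with the read budget, because Ribo-Zero Gold was designed around mammalian rRNA and may remove mosquito rRNA incompletely. If we pessimistically lose 90% of our reads, we still have 5–7 million. A well-expressed transcript at roughly 100 per million then gives about 600 reads in controls and 2,400 in blood-fed ovaries. Counting noise is only about 2–4%, so we would need far worse depletion to lose the signal. Leftover rRNA can be excluded before normalisation.

Next we ask whether the ovaries differ so much that normalisation shifts the ratio. The blood is digested and eggs mature within about three days, but females without a laying site could still hold eggs on day 10. That would matter for explaining the difference biologically. To push fourfold below our twofold cutoff, however, the scaling would have to be wrong by a factor of two. With most transcripts unchanged, the usual median-ratio or trimmed-mean scaling has a stable baseline, so an error that large is unlikely.

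Now we set the effect beside the variation. If pools of 25 ovary pairs vary by roughly 20–30%, three replicates per group give a standard error of about 0.25–0.35 on the log2 scale. Our effect is 2, or around six to eight standard errors from zero, which comfortably survives correction across some ten thousand genes.

We should therefore see this mRNA reported as significantly upregulated in blood-fed ovaries against their day 10 controls, at about fourfold (log2 change near 2), with an FDR well below 0.05.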